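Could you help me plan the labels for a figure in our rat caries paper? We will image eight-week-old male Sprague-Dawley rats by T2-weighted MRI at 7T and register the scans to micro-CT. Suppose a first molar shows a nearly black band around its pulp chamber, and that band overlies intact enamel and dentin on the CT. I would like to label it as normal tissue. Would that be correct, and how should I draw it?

Yes, that label would be correct. Enamel and dentin hold little water, so they give almost no signal on this kind of scan.

Darkness becomes misleading when it lies in the pulp around a carious exposure. There, low signal coincides with densely packed inflammatory cells, and calling it healthy or recovered would be a mistake. Your band falls on intact hard tissue, so you can read it in the usual way.

To prepare the panel, choose an MRI slice through the chamber and bring up the matching CT plane. Trace the crown surface and the chamber wall on the CT, then copy both outlines onto the MRI. If you want to label enamel and dentin separately, take their junction from the CT too, because both will be dark on the MRI. Put your arrow between the crown surface and the chamber wall.

You need no staining or additional animals to support this label. Go ahead with the caption "Normal low signal of enamel and dentin."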